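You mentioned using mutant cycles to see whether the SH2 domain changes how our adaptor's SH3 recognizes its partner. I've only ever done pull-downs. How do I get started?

Start by turning your pull-down into a solution assay that gives a Kd. I'd use fluorescence polarization, running the same mutant cycle on the isolated SH3 and on the construct containing both domains.

1. Purify both constructs with matching SH3 boundaries. Remove GST, which dimerizes, check that they are monomeric by gel filtration, and measure concentrations at 280 nm.

2. Order the partner's binding motif in two lengths, with and without its natural flanking residues, both labeled and unlabeled, at 95% purity or better.

3. Titrate each wild type into 10 to 20 nM labeled peptide, using 16 twofold dilutions from about 200 µM. Try 20 mM HEPES pH 7.5, 150 mM NaCl, 0.5 mM TCEP and 0.01% Tween 20 in black plates. Confirm that unlabeled peptide competes.

4. Choose five or so conservative SH3 mutations, covering the pocket edge and the side facing the SH2, plus two peptide substitutions. Aim for threefold to tenfold losses so the combinations remain measurable, and check folding with a thermal melt.

5. Measure four Kd values per cycle: both wild type, protein mutant alone, peptide mutant alone, and both mutants. Run three independent titrations of each.

6. Multiply the two single-mutant Kd values and divide by the product of the wild-type and double-mutant values. A ratio of one means the effects are additive. The coupling energy is RT times its natural logarithm, with RT equal to 0.59 kcal/mol at 25 °C. State your formula, since sign conventions vary.

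A coupling that differs between constructs suggests that the SH2 changes recognition of that peptide. Propagate the errors from all eight affinities, and expect differences below about 0.3 kcal/mol to be hard to resolve. Before interpreting hits, run those cycles and a couple of additive controls at both lengths in both constructs. Coupling belongs to the whole complex, so it may change with length even when affinity doesn't. Report a difference seen at only one length as specific to that peptide. Confirm hits with unlabeled peptides, since lengthening also moves an end label, and, ideally, the intact partner.

If the dye interferes, try intrinsic tryptophan fluorescence, or calorimetry if protein is plentiful. Before making the whole panel, take one cycle through both constructs to learn your real precision.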